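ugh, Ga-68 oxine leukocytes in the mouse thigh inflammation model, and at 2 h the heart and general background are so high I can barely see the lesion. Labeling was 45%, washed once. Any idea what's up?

Most likely you're seeing ⁶⁸Ga bound to plasma transferrin. At 45% labeling, one wash can leave plenty of unbound activity, and gallium also leaks from oxine-labeled cells.

Spin a blood sample at 2 h and count plasma and cells separately. Hot plasma points to the first two causes below, and hot cells to the last two.

1. Free gallium was carried over. Label in plasma-free buffer near neutral pH, with concentrated cells, for about 15 minutes. Wash two or three times, until under 5% of the activity is in the supernatant.
2. The label is leaking. Incubate washed cells in plasma at 37 °C for 2 h and measure release. If it's substantial, check viability and inject promptly, but extra washes won't cure it. Try deferiprone, 26 mg/kg by gavage 30 minutes before the cells, to help the mouse excrete released gallium. The gain in lesion contrast is uncertain, so compare with untreated mice and check that it doesn't strip label from your cells.
3. Red cells or platelets took up label and are staying in circulation. Check a smear and clean up the preparation, or use purified marrow neutrophils.
4. The leukocytes haven't had time to accumulate. Try 3 to 4 h with a longer acquisition, which is about the limit with a 68 minute half-life.

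Compare against the opposite thigh and include a mouse given cell-free tracer, since gallium transferrin enters inflamed tissue by itself. If contrast stays poor, switch to ⁸⁹Zr-oxine PET or ¹¹¹In-oxine SPECT and image at 24 h.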